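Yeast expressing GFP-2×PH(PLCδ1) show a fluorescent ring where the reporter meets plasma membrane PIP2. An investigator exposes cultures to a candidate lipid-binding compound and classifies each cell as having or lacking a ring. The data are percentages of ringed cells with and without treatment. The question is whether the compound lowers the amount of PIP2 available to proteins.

A cell counts as ringed when its bound reporter exceeds a visibility threshold. Normal PIP2 puts most cells above that threshold, and tight reporter binding probably keeps competitors off the lipid. An active compound can therefore leave the percentage unchanged.

Near-total depletion is also uninformative, since few rings remain to disappear. The count should respond best between these extremes, where a small loss carries many cells below the threshold.

To reach that range, induce myristoylated p110α, which turns PIP2 into PIP3, by giving raffinose-grown cells 2% galactose for five hours. Verify intermediate labeling without compound. Run active and kinase-dead strains with and without treatment, scoring over 100 cells each in at least three experiments. From the percentages, calculate:

D = (active untreated − active treated) − (dead untreated − dead treated).

Sequestration predicts a positive D. By similar logic, otherwise harmless soluble p110α should deepen the compound's growth inhibition relative to kinase-dead controls on the same medium.

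Shielding is inferred from one compound, and stronger binders might remove rings unaided, which the kinase-dead pair would reveal. Depletion could also make D positive, so total PIP2 needs its own measurement.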